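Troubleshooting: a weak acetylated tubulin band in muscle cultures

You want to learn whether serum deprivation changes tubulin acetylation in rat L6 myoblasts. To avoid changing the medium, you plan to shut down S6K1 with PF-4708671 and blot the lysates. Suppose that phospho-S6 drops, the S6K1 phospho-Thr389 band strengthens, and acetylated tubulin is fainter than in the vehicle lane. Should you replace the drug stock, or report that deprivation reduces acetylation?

Neither action follows from those bands. They would show a working inhibitor in cells that were never deprived of serum.

The same pattern occurs in unstressed PC3 prostate cancer cells, where PF-4708671 suppresses phospho-S6, increases Thr389 phosphorylation and decreases tubulin acetylation. Stress can look quite different. In mouse embryonic fibroblasts, sulforaphane also suppresses phospho-S6, but Thr389 phosphorylation goes down and acetylation goes up. Serum deprivation raises acetylation in those fibroblasts too. The drug's effect on acetylation is established only in PC3 cells, so determine the directions in your myoblasts as follows.

1. Assess the stock by phospho-S6. A fall shows inhibition, and a stronger Thr389 band gives you no reason to discard the drug.
2. Try serum deprivation itself first, since that is the condition you want to describe.
3. If you still hope to use the drug in its place, set up both treatments in the same experiment. Pair the drug with vehicle, and pair the deprived cells with cells kept in serum for the same time.
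4. Take 10 µM PF-4708671 for 3 hours as your initial condition, and adjust it for your cultures.
5. Blot all four conditions for phospho-S6, acetylated tubulin and total tubulin. Divide the acetylated signal by the total, and compare each treatment with its own control.
6. Confirm that both treatments suppress phospho-S6, then examine acetylation. If it diverges, the drug does not mimic serum deprivation in these cells. This is the deciding comparison.

When writing up the drug lanes, avoid concluding that acetylation requires kinase activity. The compound changes S6K1's phosphorylation along with its activity, and it could disturb a non-catalytic function. Agreement with a knockdown would not settle that, because removing the protein could disturb the same function.

Keep the stock for suppressing S6K1, and base your report about deprivation on the deprived cultures.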